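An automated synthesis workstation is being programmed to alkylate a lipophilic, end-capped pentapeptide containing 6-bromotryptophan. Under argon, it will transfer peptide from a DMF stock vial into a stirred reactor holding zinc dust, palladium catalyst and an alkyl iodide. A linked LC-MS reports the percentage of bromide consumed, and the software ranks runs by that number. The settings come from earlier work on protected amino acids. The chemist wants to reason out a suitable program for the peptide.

Begin with how much peptide is available for Negishi coupling. At total concentration C and solubility S, the initially dissolved fraction is at most the smaller of 1 and S/C. For protected amino acids in DMF, this is usually 1. For hydrophobic pentapeptides it can be far lower, and such mixtures tend to stall and debrominate. Heat and extra reagents are no dependable cure, so S must rise.

DMSO raises S, and the coupling tolerates it. However, once enough peptide dissolves, further DMSO offers little benefit and may hinder the metals by coordinating them. The best results therefore come from DMF-rich mixtures, around 3:1 to 3:2. This leads to the following program.

1. Check dissolution at both stock and reaction concentrations. If it is poor in DMF, use anhydrous 3:2 DMF/DMSO throughout and check again. Degas with argon for 30 minutes.
2. Stir zinc in 2% aqueous HCl for about four minutes. Rinse quickly with water, ethanol, acetone and dry ether. Dry under vacuum at 100 °C for one hour, store under argon, and redry for 30 minutes before use.
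3. Load 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 under argon. Add solvent, four equivalents of iodide and then the peptide.
4. Purge for five minutes, seal, and stir vigorously at 40 °C for 24–48 hours. Cool and centrifuge.
5. Integrate product P, bromide B and debrominated peptide D at 220 nm. Consumption equals (P + D)/(P + B + D), which rewards bromine loss, so rank by P/(P + B + D). Aim for 80–90%, with D below 10% of the total.
6. Purify by reversed-phase HPLC and confirm purity by NMR.

The ratios have been little explored, so compare 3:2 with 3:1 at equal reagent loadings. The latter can succeed with some solid present, provided the whole dose reaches the reactor. Methionine peptides may debrominate regardless, and longer peptides and free termini remain untested.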